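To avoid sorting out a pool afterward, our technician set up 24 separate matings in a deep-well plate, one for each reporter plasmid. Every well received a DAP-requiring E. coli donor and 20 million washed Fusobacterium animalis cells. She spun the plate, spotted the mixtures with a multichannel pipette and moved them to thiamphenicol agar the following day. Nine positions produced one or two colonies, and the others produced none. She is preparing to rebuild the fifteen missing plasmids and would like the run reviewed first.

The blank positions give no reason to rebuild anything yet. Untreated F. animalis yields about 10^-8 to 10^-7 transconjugants per recipient, so each well should average only 0.2 to 2. Many sound plasmids will give none.

An array needs scaling just as a pool does. To recover all k constructs with 95% probability, aim for k × ln(20k) independent events overall, or ln(20k) per construct. For 24, that is a little over six each, requiring roughly 60 to 600 million untreated recipients per plasmid. Her sparse plates argue for the upper end.

She should also add an ethanol pretreatment, which can make transfer about four times as efficient. Setting the plate on a 42°C block would be convenient, but she should not count on any gain from it in this species. The revised run has six steps.

1. Give the donors about 9 hours of growth. Give one large recipient culture about 6 anaerobic hours in tryptic soy broth with hemin at 5 µg/mL and menadione at 1 µg/mL.
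2. Collect all cultures for 5 minutes at 3,500 × g, using suitably rated vessels, and rinse with antibiotic-free medium.
3. Suspend the recipient batch in 12% (vol/vol) ethanol for 15 minutes. Wash it before dispensing, so that exposure is uniform and the donors receive no ethanol.
4. Bring recipient and donor together in 1 mL of supplemented broth per well, and pellet for 5 minutes at 1,500 × g.
5. Transfer each pellet to Columbia agar with hemin, menadione and 300 µM DAP for 18 to 20 anaerobic hours at 37°C.
6. Plate each spot separately on 5 µg/mL thiamphenicol without DAP, incubate anaerobically, and verify the colonies by genotyping.

The dose is a starting point supported in just one strain. Before filling the plate, she should try one plasmid with and without ethanol across several split cultures, counting live recipients before and after exposure. Colonies per mating should decide both the treatment and the donor ratio, because losing recipients can flatter the frequency. If few cells survive, she should use a milder exposure.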